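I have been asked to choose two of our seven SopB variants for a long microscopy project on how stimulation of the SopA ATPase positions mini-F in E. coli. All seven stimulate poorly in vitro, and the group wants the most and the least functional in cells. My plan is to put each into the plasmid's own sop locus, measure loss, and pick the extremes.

That comparison will give me little to choose from. SopB variants that stimulate poorly add little loss at the native locus, yet raise it hundreds of times when sopAB comes from a separate plasmid at about tenfold the native level. So I also need each operon under the lac promoter on pSC101, in a host without LacI, with a mini-F that keeps sopC but lacks sopAB and functional ccdB. I'll run both layouts against wild type in minimal glycerol medium, report natural stability from the first, and pick the microscopy pair from the second.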